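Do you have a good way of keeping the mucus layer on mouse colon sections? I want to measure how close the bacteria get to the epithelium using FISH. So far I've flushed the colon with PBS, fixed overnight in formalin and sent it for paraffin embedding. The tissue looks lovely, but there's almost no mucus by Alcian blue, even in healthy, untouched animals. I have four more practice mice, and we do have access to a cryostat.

Skip the flush and switch to methacarn. Flushing strips mucus, and aqueous formalin collapses or washes away what remains.

1. Cut unopened pieces of distal colon containing a faecal pellet, where the layer is best preserved.
2. Drop them straight into fresh methacarn (60% dry methanol, 30% chloroform, 10% glacial acetic acid) for 3 to 24 hours, using glass vials in a fume hood.
3. Wash twice each in dry methanol (30 minutes), absolute ethanol (20 minutes) and xylene (15 minutes), then embed in paraffin. Tell histology to bypass their usual formalin and 70% ethanol steps.
4. Cut 5 µm cross sections through the pellet, minimising time on the water bath.
5. Check with Alcian blue for a continuous band, then hybridise with EUB338 at 46 to 50 °C. Counterstain with DAPI and anti-MUC2 or UEA-I, and include a nonsense probe because food particles autofluoresce.

Use two mice first, and freeze a neighbouring unflushed piece from each in OCT. Cut those at 10 µm and fix on the slide in methacarn. Frozen sections are your fallback if paraffin processing loses the layer, although pellets crumble more easily. Confirm the better method on the remaining two mice.

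Measure blind at ten or more points per section, avoiding tears, and average per mouse. Methacarn shrinks mucus, so compare only identically processed samples.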